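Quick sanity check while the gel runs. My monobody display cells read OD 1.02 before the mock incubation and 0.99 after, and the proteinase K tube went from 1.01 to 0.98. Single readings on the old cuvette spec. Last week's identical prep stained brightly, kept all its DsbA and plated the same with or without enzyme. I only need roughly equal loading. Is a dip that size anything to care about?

No, a dip that size is nothing to care about. Both tubes fell by 0.03, or about 3%, which is ordinary variation for single readings on an old spec once you allow for mixing, pipetting and cuvette position. The mock fell just as much as the proteinase K tube, so nothing here points to the enzyme lysing cells, and that agrees with last week's DsbA and plating results.

For loading, the comparison that matters is 0.99 against 0.98. That 1% difference is far smaller than a gel or Western can resolve, so equal volumes are fine and there is no need to correct or repeat anything. Let the gel finish and carry on as planned.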